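Correct one measurement with another, and you inherit the second one's habits. Scans for liver iron often use nearby muscle as a standard. On a stable machine this can make estimates less precise, possibly because muscle's signal is dim and unsteady when pulses come quickly.

Chemists can inherit outright bias. In one chlorine assay, the lead-containing ions used for detection also make a tempting standard. But phosphorus suppresses them more than the chlorine signal, so the adjusted answer comes out high.

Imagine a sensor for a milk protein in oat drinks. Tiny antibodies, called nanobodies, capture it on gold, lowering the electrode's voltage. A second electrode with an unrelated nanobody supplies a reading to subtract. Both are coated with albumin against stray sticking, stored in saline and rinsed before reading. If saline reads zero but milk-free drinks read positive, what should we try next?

Again a standard is exposed to the sample, and its habits become ours. The second electrode is our muscle or lead ions. If oat proteins nudge it upward, subtraction produces a drop, and we announce milk that isn't there.

Even albumin-coated nanobody electrodes can shift after meeting proteins that wash away, and nobody knows why. So inspect each voltage separately. If the control rises, soak both electrodes overnight at 4 °C in 10 nM lysozyme in 1× phosphate-buffered saline. That calms the response to simple protein solutions while preserving binding. For oat drinks, verify that milk-free samples now leave both electrodes steady and that added milk protein moves only the sensor.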